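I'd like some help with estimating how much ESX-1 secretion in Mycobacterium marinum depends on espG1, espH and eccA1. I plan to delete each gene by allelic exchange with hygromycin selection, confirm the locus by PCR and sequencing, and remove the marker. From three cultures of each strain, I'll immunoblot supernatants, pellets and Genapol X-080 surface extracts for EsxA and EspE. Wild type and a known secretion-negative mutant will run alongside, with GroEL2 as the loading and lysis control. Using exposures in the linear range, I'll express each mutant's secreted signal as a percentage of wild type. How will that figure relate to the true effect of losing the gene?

The percentage belongs to a strain, so the first question is whether that strain differs from wild type only in the intended way. A mutation acquired elsewhere would escape locus sequencing and be shared by all three cultures. To change the conclusion, however, it would have to substantially affect ESX-1 or the envelope and become fixed in the chosen clone. Such variants occur in mycobacteria, but over a few cloning steps they are a much less likely cause of a large defect than deletion of a gene within the ESX-1 locus itself. Different substrate patterns among the mutants would argue further against a shared background defect. Complementation is a reasonable confirmation, particularly for a surprising result.

Polarity deserves thought because these genes are neighbours upstream of core secretion components. A retained hygromycin cassette could disturb downstream expression, but removing it eliminates the main cause. Provided that the sequenced scars leave neighbouring coding and translation signals intact, any remaining effect should be small beside a major secretion defect.

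A low supernatant signal could also reflect surface retention or loss of the protein inside the cell. This matters especially for EspE, which is largely surface-associated and may need a chaperone for stability. The design already separates these outcomes: Genapol extracts capture surface material, pellets show whether substrate remains available, and GroEL2 and the secretion-negative strain reveal release through lysis.

The figure should therefore be a fair, semi-quantitative estimate of the net effect of losing each gene under these growth conditions, with no strong bias expected in either direction. EspE is best judged mainly from the surface extract, and EsxA from the supernatant alongside that extract. Large reductions will be convincing, whereas differences of roughly 20% may fall within blotting variation. If the pellet signal also falls, the dependence is still real, but may involve substrate stability as well as export.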